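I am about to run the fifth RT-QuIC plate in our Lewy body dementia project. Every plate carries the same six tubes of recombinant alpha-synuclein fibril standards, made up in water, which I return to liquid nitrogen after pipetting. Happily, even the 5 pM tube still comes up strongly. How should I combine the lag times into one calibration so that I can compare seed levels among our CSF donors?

Replace those tubes with standards freshly diluted into seed-negative CSF from a single-use stock aliquot, and do not pool the old curves. In water, one freeze-thaw cycle can accelerate seeding and five can accelerate it more, chiefly at the bottom of the range, which makes unknowns look weaker. CSF dilutions appear unaffected. This rests on little evidence, so test zero, one and five cycles in both diluents.

Also add an equal seed dose to water and to negative CSF from several people. Laboratories differ on whether CSF promotes or suppresses seeding, and donor variation leaves your comparisons approximate.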